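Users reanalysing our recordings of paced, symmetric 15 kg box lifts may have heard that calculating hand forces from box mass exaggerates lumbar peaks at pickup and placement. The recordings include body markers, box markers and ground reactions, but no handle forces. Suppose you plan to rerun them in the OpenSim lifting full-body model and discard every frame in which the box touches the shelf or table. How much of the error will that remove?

Trimming is worth trying, but no particular reduction is assured. It targets the likely cause, which is full weight being applied while a surface shares the load. Missing hand moments or grip forces may also contribute.

1. Check your data first, because the inflation, up to about a quarter, differs between labs. Display the vertical pelvis residual with L5/S1 force, and flag peaks where it passes 5% of peak net external force.
2. If peaks are flagged, exclude surface contact using the box's vertical trajectory. Allow for the fact that a box can start moving before the hands fully support it.
3. Inspect the residual again, giving its maximum as well as its root-mean-square value, which can mask spikes. A smaller residual does not tell you how much spinal error has gone.
4. Label results as belonging to the trimmed window, since real peaks may have been discarded.

Use these recordings for the middle half of handling, where errors are around 0.1–0.2 kN. For the task maximum, collect new lifts with six-axis load cells in the handles.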